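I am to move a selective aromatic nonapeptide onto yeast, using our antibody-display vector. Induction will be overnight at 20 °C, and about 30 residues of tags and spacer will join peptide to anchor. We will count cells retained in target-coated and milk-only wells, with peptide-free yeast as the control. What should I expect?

I'm joining two parts that I know only separately. Additions change a molecule's contacts, and individually harmless changes can be troublesome together. The yeast enzymes Arg2 and Arg5,6 each tolerate a tag, yet tagging both can halt growth without arginine, possibly by weakening their assembly.

My pair is peptide plus linker. I might see retention on milk despite a clean control, and wrongly doubt the peptide. For yeast that is only a suspicion. On phage p3, though, a long tagged linker can make a selective hydrophobic peptide bind blocked wells, for unknown reasons.

I'll therefore also build a version with three alanines as the entire spacer, and compare both at matched cell numbers and display levels, each with its peptide-free control. If milk binding drops while target binding holds, I'll use the short one.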